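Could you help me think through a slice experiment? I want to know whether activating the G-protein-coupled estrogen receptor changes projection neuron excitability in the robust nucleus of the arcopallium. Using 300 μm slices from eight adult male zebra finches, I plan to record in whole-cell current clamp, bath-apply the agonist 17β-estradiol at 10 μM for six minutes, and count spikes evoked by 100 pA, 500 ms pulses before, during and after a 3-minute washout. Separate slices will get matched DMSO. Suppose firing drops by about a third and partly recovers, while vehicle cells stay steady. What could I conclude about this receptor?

Steady vehicle cells and partial recovery would argue against solvent effects or simple rundown, and three minutes is short for washing out a steroid. The difficulty is that estradiol also activates ERα and ERβ, which can signal from the membrane within minutes. At 10 μM, roughly a thousand times or more above its receptor affinities, it can also affect ion channels directly. Any of these could produce your result.

To isolate the G-protein-coupled receptor, try its agonist G-1 at around 100 nM, and test whether G15 or G36 blocks the responses to G-1 and nanomolar estradiol.

As designed, you could conclude that high-dose estradiol rapidly reduces excitability, but not that this receptor is responsible.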